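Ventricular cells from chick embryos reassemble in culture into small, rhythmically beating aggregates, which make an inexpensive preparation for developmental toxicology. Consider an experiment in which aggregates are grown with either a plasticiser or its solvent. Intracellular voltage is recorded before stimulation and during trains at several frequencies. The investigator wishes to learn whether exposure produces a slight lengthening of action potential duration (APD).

The unstimulated records deserve a complete analysis. Although pacing removes rate as a variable, it also cuts diastole short. If exposure changes the voltage reached late in diastole, stimulated beats may begin before that change develops, and the groups can look misleadingly alike.

Designate spontaneous and paced APD90 as endpoints beforehand, with correction for two tests. In each mode, average at least ten consecutive stable beats. Include maximum upstroke velocity and take-off potential, the voltage immediately preceding the upstroke or stimulus. The most negative diastolic voltage alone may reveal nothing.

Make the paced comparison near 1 Hz or below, or at the lowest rate that controls both groups. Rapid trains leave mainly short-APD aggregates in the sample, so state the proportion captured at every frequency.

When prolongation appears only spontaneously, ask whether the affected aggregates beat more slowly. If so, compare them with controls of similar cycle length. The diastolic explanation rests on limited evidence from human cells. Test it in chick tissue by seeing whether a take-off difference vanishes during pacing.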